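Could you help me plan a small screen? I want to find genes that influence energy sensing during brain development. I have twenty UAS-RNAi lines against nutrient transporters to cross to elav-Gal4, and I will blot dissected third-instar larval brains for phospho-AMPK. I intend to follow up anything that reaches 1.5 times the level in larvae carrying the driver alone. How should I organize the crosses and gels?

Change your reference before you start, or nearly every line could look like a hit. In adult heads, a neuronally driven hairpin can lift phospho-AMPK about two- to threefold without targeting any fly gene. That evidence is narrow and does not cover larval brains, so measure the effect in your own material.

1. Cross elav-Gal4 to a GFP hairpin that shares your library's vector, hairpin type, background and, if possible, insertion site.
2. Drive three hairpins against genes with no expected AMPK connection to see how much lines vary. Retain driver-only and undriven larvae.
3. Raise the crosses together, put controls on every gel, and measure phospho-AMPK, total AMPK and a loading control.
4. Divide the normalized GFP-hairpin signal by the driver-only signal to see whether larvae show the artifact.
5. Score each transporter as its signal divided by the GFP-hairpin signal, with a direct test and confidence interval.

Replace your 1.5-fold cutoff with one based on the spread of the driven controls. Verify hits with mutants or tissue-specific CRISPR, since another hairpin could carry the same general effect.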